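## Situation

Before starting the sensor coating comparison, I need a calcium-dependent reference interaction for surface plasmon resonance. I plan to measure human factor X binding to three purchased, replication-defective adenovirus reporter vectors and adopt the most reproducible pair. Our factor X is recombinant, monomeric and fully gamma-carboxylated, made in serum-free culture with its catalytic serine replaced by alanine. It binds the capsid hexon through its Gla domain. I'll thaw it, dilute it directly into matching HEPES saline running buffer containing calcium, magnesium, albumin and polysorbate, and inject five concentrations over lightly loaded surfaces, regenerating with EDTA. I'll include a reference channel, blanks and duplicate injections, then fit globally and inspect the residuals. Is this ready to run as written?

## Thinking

What I need from this interaction is a repeatable, calcium-dependent response, so I'll look for things that could make it absent or make it drift between cycles.

The factor X itself is the first suspect. Incomplete carboxylation would weaken Gla-mediated binding, and aggregates would add avidity, but this material is fully carboxylated and monomeric. Traces of activated enzyme could otherwise cause proteolysis during a long run, but replacing the catalytic serine removes that activity, far from the binding domain. Serum-free production also makes competing bovine factor X in this reagent implausible.

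Does diluting straight from the thawed stock matter? It would if there were a large solvent mismatch, but the buffers are described as matching, and the reference channel and blanks handle modest bulk shifts. Calcium and magnesium support the folded Gla domain, while albumin and polysorbate limit losses to tubing at low concentrations.

Next I wonder about the vectors. I know that adenovirus types differ in factor X binding, with the common type 5 backbone binding strongly and some others hardly at all. Purchased preparations can also vary in quality. Yet I am screening three and keeping the best behaved, so a poor binder simply loses, and I draw no biological conclusion from its failure.

Could EDTA damage the surface or suppress the next injection? Chelation releases the Gla domain under mild conditions that adenovirus capsids generally tolerate, and the running buffer restores the metals. Any progressive loss of capacity would show up in the duplicate injections already planned.

That leaves rebinding. Each particle carries 240 hexon trimers, so sites remain locally dense even on a lightly loaded chip, and the fitted rates may be apparent values. That would matter if I were claiming intrinsic constants. For choosing a reproducible pair, the concentration series, duplicates and residuals give me the evidence I need.

I find no surviving reason to change the design, and I am fairly confident that at least one vector will give a usable reference. It is ready, and I'll run it as written.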